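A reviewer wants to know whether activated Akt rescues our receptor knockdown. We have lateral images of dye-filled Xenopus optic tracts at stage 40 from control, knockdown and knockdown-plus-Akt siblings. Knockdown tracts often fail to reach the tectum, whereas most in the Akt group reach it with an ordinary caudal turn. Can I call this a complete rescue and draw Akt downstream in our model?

A filled tract looks as though it has arrived even when only some of its axons have. Your Akt group could therefore still have many stuck at the turn, and a complete rescue claim depends on how much of the bundle passes.

Blind all three groups and locate the turn by control landmarks. With edge rules and a search boundary set beforehand, measure across the tract at the turn (W1) and at its widest point farther on (W2). Calculate W2/W1 for each good fill, especially those you already scored as rescued. Use zero where axons arrive at the turn but none leave, and count separately any tracts that never get there.

Estimate the Akt group's difference from both other groups, with confidence intervals. Controls should sit close to 1. Ratios above knockdown but below control support partial rescue, while complete rescue needs an interval tight enough to exclude a meaningful deficit. Look for leftover endings at the turn, because fanning beyond it can mimic recovery. Even full rescue would leave open that Akt acts in parallel.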